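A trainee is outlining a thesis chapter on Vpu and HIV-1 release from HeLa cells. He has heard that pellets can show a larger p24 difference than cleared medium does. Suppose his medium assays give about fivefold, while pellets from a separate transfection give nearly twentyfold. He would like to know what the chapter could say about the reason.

He should report both ratios and describe the cause as unresolved until he has compared fractions from the same supernatants.

Question 1. May he write that free p24 causes the gap?

He may offer it as a possibility. The ELISA detects free antigen, and a smaller share of p24 might be pelletable without Vpu. Unequal transfection or loss of the small restricted pellet could also inflate the pellet ratio.

Question 2. What would show whether pelleting makes the difference?

He should spin equal volumes of cleared medium and assay input, pellet and remainder together in matched buffer. Once the amounts add up, he calculates f = pellet/input. The pellet ratio equals the medium ratio × f(with Vpu) / f(without Vpu), so similar fractions would point away from pelleting. Cell-associated p24 lets him compare total production.

Question 3. How should he word the result?

He should note that findings differ between labs and rest his conclusion on his own check. He should label the medium result as supernatant antigen and give any differing pellet ratio beside it, with recovery.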